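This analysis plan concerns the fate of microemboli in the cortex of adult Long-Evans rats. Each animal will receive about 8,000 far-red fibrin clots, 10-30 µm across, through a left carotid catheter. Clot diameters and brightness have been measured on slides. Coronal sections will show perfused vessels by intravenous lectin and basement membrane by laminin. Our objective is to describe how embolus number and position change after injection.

Sampling will concentrate on the day of surgery, with pilot groups at 0, 1, 3, 6 and 24 hours. A schedule spanning days, as used in mice, risks empty sections because rats can clear such clots completely within one day. That expectation rests on little evidence, so the pilot will establish the timing for our material.

A small, fixed number of green polystyrene microspheres will accompany the clots to verify delivery. Animals with few or no microspheres will be excluded. Time-zero brains will confirm that the clot label withstands processing.

Both particles will be counted in the same sections. With R defined as clots per microsphere, retention is R(t)/R(0), which fragmentation may inflate. Main cohorts will be collected while clots are still plentiful enough to score.

Positions will be recorded as luminal, extraluminal within laminin, or beyond laminin. Where no clots appear, we will state the volume examined and calculate no positional percentages. Microspheres alone, given positive time-zero brains, will be read as supporting clearance by an undetermined route.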